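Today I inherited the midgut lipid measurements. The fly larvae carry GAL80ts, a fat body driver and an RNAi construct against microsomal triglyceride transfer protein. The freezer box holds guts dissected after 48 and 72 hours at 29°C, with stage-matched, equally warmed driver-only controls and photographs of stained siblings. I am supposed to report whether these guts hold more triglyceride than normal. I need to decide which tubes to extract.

Are these harvests too late? I would worry if enterocyte dynamin had been inhibited, because that loads the gut for only a short while and much of the lipid is gone by 24 hours, possibly through reduced uptake. This construct targets microsomal triglyceride transfer protein, however, and losing that causes lasting retention. Both harvests are therefore suitable. I will look over the sibling images, use a spare pool to size the internal standard and extract both sets. Then I will compare triglyceride per unit of polar lipid with each set's own controls.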